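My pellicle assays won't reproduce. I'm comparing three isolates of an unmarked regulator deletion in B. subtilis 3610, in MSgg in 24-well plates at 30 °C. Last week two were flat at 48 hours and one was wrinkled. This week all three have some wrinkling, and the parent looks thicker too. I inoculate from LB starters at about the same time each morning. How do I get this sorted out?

My best bet is variation in the starters or the MSgg, because your parent changed too. The same time each morning doesn't guarantee the same physiological state, and a few hours' shift in development can turn flat into wrinkled at 48 hours. I'd tackle it in this order.

1. Standardise the inoculum. Streak everything from the freezer, grow fresh colonies in LB to an OD600 of about 0.8 to 1, wash in MSgg and inoculate at 0.01. Old starters vary in viability and lag, and LB carryover alters the medium.
2. Make one batch of MSgg on the day. Use the same stocks throughout, but prepare the iron fresh and watch for precipitate, since iron and manganese strongly affect matrix production.
3. Control the plate. Use 2 ml per well, fill the outer wells with water and include the parent on every plate. Keep plates unstacked and undisturbed in a loosely covered humid box, because evaporation and oxygen both matter.
4. Check whether the isolates really differ. Last week's wrinkled one could be mixed or carry a suppressor, and sinR mutations readily produce extra wrinkling. Colony purify all three and confirm the deletion with outside and internal primers. Never restart from a pellicle, which enriches for variants.

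To separate these quickly, run three independent starters per strain in duplicate wells, shuffling positions across plates. Photograph at 24, 36, 48 and 72 hours, score blind against the parent on the same plate, and repeat on two more days. Spot 2 µl of each starter on MSgg agar too, as colony architecture often reveals heritable differences more clearly.

Disagreement between duplicate wells points to the plate, between starters to the inoculum, and between whole runs to the medium or incubator. If one isolate consistently stands apart, sequence all three and the parent, or rebuild the deletion. If all three simply wrinkle late, that delay is your phenotype, and complementation should reverse it.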